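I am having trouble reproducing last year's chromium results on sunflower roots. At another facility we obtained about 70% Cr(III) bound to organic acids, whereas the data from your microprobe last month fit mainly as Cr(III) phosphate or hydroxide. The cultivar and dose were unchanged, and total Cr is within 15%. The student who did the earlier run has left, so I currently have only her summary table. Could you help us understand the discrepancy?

My best bet is that the two analyses differ more than the roots do. Cr(III) is surrounded by six oxygens in organic acid complexes, phosphate and hydroxide alike, so their XANES spectra are similar, and fitted percentages can swing with the standards, energy calibration and fitting range. Check whether her table lists phosphate and hydroxide as candidates. Then refit last month's data using only the species she lists. If you get about 70% organic with a comparable residual, the data do not establish a change.

The next possibility is sampling. If she measured bulk root, she averaged all the chromium, whereas microprobe spots tend to be chosen on bright precipitates at the root surface or in cell walls. Dim interior tissue may look more organic, but don't rule out sampling if your dimmer spots match the deposits. Points that give clean spectra may still be moderately enriched, leaving the dilute chromium unmeasured. Use your maps to estimate how much of the total background-subtracted Cr signal lies in pixels at least as bright as your weakest spot. If it is only about a third or less, both results could be right.

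A real difference comes third, and similar total Cr does not exclude it. Higher pH or more phosphate in the nutrient solution favors precipitation, gentler rinsing leaves more surface deposits, and drying can alter soluble complexes. Compare those details and the exposure time, and match them in any repeat.

I would ask the other facility for her raw scans and logbook now, quoting the proposal number and dates, as facilities often archive data. Ask for her standards too, along with the beam size and sample temperature. Align both datasets to a common reference, normalize them identically and overlay them before fitting. Matching spectra point to the analysis, while different spectra point to the sampling or the roots.

If her files are gone, measure bulk spectra and both bright and dim microprobe spots on one batch of frozen, hydrated roots, ideally from three plants. Bright spots versus bulk is the informative comparison for sampling. Choose the dim spots by their map counts, and count longer or sum many weak spectra. Include bulk EXAFS, which can reveal the neighboring Cr atoms in hydroxide, although phosphate and organic binding may remain hard to separate.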